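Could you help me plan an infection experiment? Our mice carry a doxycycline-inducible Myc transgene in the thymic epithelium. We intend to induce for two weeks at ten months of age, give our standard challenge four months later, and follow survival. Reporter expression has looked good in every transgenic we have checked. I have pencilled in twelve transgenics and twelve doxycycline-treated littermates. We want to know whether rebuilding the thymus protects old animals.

Mice induced this way split into two kinds: roughly a third regrow the thymus, and the others stay involuted despite equally good reporter expression. Your twelve might include just four responders, diluting any protection. Induce at least 36, and pilot the rate, since evidence is limited.

In spare, unchallenged mice, calibrate ultrasound thymic volume against cell counts and fix an enlargement cutoff. Scan everyone shortly before challenge, because infection shrinks the thymus within days. Analyze enlarged transgenics, unenlarged transgenics and littermates separately, reporting the response fraction and pooled comparison too.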